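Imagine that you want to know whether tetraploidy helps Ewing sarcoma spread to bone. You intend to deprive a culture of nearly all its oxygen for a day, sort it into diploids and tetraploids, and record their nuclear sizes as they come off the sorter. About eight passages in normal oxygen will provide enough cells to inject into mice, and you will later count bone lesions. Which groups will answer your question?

Most of us would inject the two sibling fractions and call the diploids the control. The flaw is that we inspected those cells eight passages before using them. In SK-ES-1 cells, diploids sorted after severe hypoxia start with normal nuclei, and after 6–10 passages they have large ones, like the tetraploids. Diploids that never experienced hypoxia don't do this. For any other line, you must look for yourself.

Perhaps hypoxia primes diploids to become polyploid later. Perhaps a few polyploid cells slip through the gate and take over. We don't know, and the design is the same either way.

Begin with two cultures, one exposed and one unexposed, and sort both ploidies from each. Pair your DNA dye with a cell cycle reporter, since a diploid about to divide holds as much DNA as a tetraploid in G1. Measure nuclear area in all four fractions beside the parental line, first after the sort and then at the passage you will inject. Your reference is the unexposed diploids, passaged equally and confirmed to be stable. Now ask whether each fraction has moved from its own start. If the exposed diploids have grown larger nuclei, measure their DNA. Looking tetraploid proves neither that they are tetraploid nor that they will spread like tetraploids.

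Why bother with unexposed tetraploids? They let you separate ploidy from exposure. There is limited evidence that SK-ES-1 tetraploids reach bone when previously hypoxic and fail to otherwise, so test both kinds.

If you also want an exposed group that is still diploid, try freshly sorted cells and verify their ploidy at injection, remembering that they could drift over a long mouse experiment.

Then decide, before injecting anything. If both diploid cultures are stable, go ahead with the unexposed reference. If both have moved, review the culturing, sorting and microscopy. If just the exposed one has enlarged, it cannot be your diploid control group.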